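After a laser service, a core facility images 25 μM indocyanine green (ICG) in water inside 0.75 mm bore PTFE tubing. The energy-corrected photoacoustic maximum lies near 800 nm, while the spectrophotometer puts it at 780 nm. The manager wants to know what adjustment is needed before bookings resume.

**Why not simply reset the wavelength axis?** That assumes unchanged dye. ICG sticks to PTFE and probably aggregates, evening out its bands and shifting roughly 20 nm redward, although evidence for that size is thin.

**What should be scanned?** Image ICG, water and absorbance-matched copper and nickel sulfates together in identical tubes. An ICG ring beside filled sulfate discs reveals adsorption.

**What would clear the laser?** Multiply each background-subtracted, whole-tube spectrum by copper's cuvette absorbance divided by copper's signal. If nickel matches its cuvette spectrum while ICG stays shifted, investigate the tubing.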